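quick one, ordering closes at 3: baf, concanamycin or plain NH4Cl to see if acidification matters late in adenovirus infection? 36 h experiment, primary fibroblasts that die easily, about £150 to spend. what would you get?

I'd get bafilomycin A1, in the smallest vial from a supplier such as Cayman, and borrow some NH4Cl as a cross-check. A small vial should fit your budget, but check delivery and VAT. Even 10 µg makes about 160 µl of 100 µM stock, enough for 800 ml of medium at 20 nM.

Concanamycin A hits the same pump and is no gentler, so choose it only if it's cheaper or arrives sooner, and use about 1 to 10 nM. NH4Cl costs almost nothing and washes out quickly, but it swells vacuoles and has enough other effects that I wouldn't rely on it alone.

With fragile cells, exposure time matters most, so I'd run it like this:

1. Pilot 5, 10, 20 and 50 nM baf on uninfected fibroblasts for 12 and 24 hours. Take the lowest dose that abolishes LysoTracker or acridine orange puncta while leaving the cells healthy.
2. Infect without drug and wash off the inoculum, so you aren't measuring an entry effect. Add baf for 12 to 24 or 24 to 36 hours after infection. Adenovirus runs more slowly in primary fibroblasts, so check that hexon is appearing by then, and shift the windows later if it isn't.
3. Include matched DMSO at 0.1% or less, and measure viability in infected, treated wells too, since they may be more sensitive.
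4. Titrate cells and supernatant separately, as most virus will still be cell-associated, and measure genomes or hexon to distinguish replication from assembly or release. Dilute samples well so carried-over drug doesn't affect the titration.
5. Repeat with 10 to 20 mM NH4Cl, keeping the medium near pH 7.4. Agreement between the two makes acidification a much more convincing explanation.

If neither window shows an effect, try a few closely spaced start times while titer is rising fastest before ruling acidification out. Starting earlier can hide a sensitive step, though whether that happens with adenovirus is uncertain.

If baf is too toxic, use six-hour windows or make NH4Cl your main treatment. Baf washes out poorly, so harvest at the end of each window, and keep the stock at −20°C in single-use DMSO aliquots.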